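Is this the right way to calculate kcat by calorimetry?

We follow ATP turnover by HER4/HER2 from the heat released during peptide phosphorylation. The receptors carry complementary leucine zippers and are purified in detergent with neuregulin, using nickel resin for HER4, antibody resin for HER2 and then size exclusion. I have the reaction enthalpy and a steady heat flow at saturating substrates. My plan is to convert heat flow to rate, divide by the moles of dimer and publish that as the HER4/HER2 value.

Your calculation gives the average turnover of all the dimers in the cell. Neuregulin-bound HER4 also forms homodimers, which are active and similar in size to HER4/HER2. Zippers and successive columns do not guarantee their removal. With the related EGFR/HER2 pair, about half of the purified dimers can be homodimers. That figure rests on little evidence and may not transfer, so find your own.

Start by labeling the receptors with different fluorescent proteins. Compare their gel filtration traces with and without neuregulin and zippers. Easy HER4 self-pairing alongside zipper-dependent HER2 pairing is a warning.

The essential measurement is R, the moles of HER4 per mole of HER2 in the material you load. Use calibrated fluorescence or quantitative mass spectrometry, and also sample both sides of the peak. Provided those two dimers are the only species, the heterodimer fraction is f = 2/(R + 1). For an approximate second estimate, classify cryo-EM particles with both species allowed and count them before rejecting any classes.

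Then put HER4 homodimers in the calorimeter under the same conditions and calculate:

k_HER4/HER2 = [k_measured − (1 − f) × k_HER4/HER4]/f.

Include the uncertainty in f. Your original figure is too high if the homodimer is faster and too low if it is slower, so it cannot serve as a minimum.

Because the formula assumes independent contributions, test it with a mutant that loses only the homodimer. In EGFR/HER2, replacing EGFR's dimerization arm does this while preserving HER2 binding and phosphorylation, whereas replacing HER2's arm supplies a negative control. Your pair needs its own validated mutations, with composition rechecked after purification.

If you publish before doing this, attribute the rate to the preparation and say that the homodimer share is unknown. In either case, specify that the receptors were tethered and in detergent.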